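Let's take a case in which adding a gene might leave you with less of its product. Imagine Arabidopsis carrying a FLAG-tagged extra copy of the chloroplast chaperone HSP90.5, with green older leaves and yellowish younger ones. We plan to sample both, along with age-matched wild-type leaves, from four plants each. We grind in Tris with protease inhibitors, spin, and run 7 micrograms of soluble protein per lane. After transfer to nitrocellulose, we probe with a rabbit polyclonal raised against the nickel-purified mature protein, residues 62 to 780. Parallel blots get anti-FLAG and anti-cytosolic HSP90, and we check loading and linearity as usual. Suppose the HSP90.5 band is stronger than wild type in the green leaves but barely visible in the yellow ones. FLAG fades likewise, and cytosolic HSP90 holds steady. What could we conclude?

Our polyclonal was raised against nearly the whole protein, so we might wonder whether it also recognizes the similarly sized HSP90s of the cytosol and endoplasmic reticulum. Any such binding would add signal, however, and could not make a band disappear. The yellow leaves retain their cytosolic HSP90 and still give almost no band, so that relative contributes very little. Any contribution from the endoplasmic reticulum form must also fit within that faint remainder. FLAG, detected independently, follows the same pattern.

We can therefore conclude that soluble HSP90.5 is elevated in the older green leaves and severely depleted in the younger yellow ones. Our age-matched controls rule out leaf age alone, and the steady cytosolic HSP90 argues against general protein loss. Had only the transgene shut down, we would still see a wild-type amount, so the native protein has been lost too. This is the pattern we expect from cosuppression, where an extra copy silences both genes, with yellowing as the likely consequence. Measuring transcripts and small RNAs would let us confirm that mechanism.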